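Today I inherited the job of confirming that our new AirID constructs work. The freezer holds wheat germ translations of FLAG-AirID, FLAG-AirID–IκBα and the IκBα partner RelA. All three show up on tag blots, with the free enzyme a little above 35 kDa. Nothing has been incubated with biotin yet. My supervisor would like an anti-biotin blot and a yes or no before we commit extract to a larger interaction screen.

Where should a positive signal appear? With BioID or TurboID I could look at the enzyme itself. Free AirID leaves that position blank even when it works, so an enzyme-only lane cannot give me a no. It may lack accessible lysines, though that is unsettled. I need to give it another protein to label.

For catalysis, I will combine it with biotin, ATP and AviTagged SUMO, which runs well below it, and omit the enzyme from a matching tube. Even ordinary BirA passes that test, so the screen also needs evidence of proximity labelling.

For that, I will mix AirID–IκBα with RelA for an hour at 26 °C, add biotin to 500 nM and leave it three hours. Controls will swap the fusion for free AirID and RelA for GFP, and a no-template translation will reveal endogenous bands.

My yes is labelled RelA with the controls near background. The fusion may light up too, but that says nothing about its partner. If only SUMO is labelled, I will examine binding, fusion orientation and accessible lysines. If neither is, I will suspect enzyme, biotin or ATP.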